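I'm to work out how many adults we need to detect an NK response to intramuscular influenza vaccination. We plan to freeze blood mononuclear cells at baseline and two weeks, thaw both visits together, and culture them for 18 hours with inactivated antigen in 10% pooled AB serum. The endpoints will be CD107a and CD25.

Drift between runs shouldn't inflate the number, since each donor's visits share a run. But both visits also borrow an active ingredient from other people, and a readout driven by a fixed supply tends to stay fixed. Here the pool's anti-influenza IgG can raise both markers at baseline, leaving little change after vaccination. I could recruit generously and still wrongly report no response.

So the endpoints come before the head count. CD25 depends on IgG and type I interferon, but not detectably on IL-2. For cellular effects I'll use IFN-γ, in intact and protein G-depleted portions of one serum lot. I'll size the cytomegalovirus groups separately, expecting little boost in seropositive donors.

For antibody effects, I'll measure CD107a with paired pre- and post-vaccination plasma on the same baseline cells, by vaccine type. It can rise, but labs disagree even on direction. I'll pilot both assays, check that depletion lowers CD107a and CD25 while sparing IFN-γ, and calculate enrolment from the spread of the paired differences.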